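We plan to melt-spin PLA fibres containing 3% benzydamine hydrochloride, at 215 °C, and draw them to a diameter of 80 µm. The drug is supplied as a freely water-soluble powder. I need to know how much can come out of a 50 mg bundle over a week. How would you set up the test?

Your only solubility information comes from before the melt. A hot process can leave a salt in a less soluble form, and a bath chosen for the original may then cap the measured release. Your fibres would seem more retentive than they are.

Octenidine dihydrochloride can behave this way near 220 °C, staying active but dissolving poorly, possibly because it sheds HCl. For benzydamine that is only a suspicion.

Let the heated drug decide your medium. Give some powder the spinning temperature and residence time, check by HPLC that it survives, and compare its water solubility at 37 °C with that of unheated powder. Water is adequate if 20 mL can dissolve 4.5 mg, three times a bundle's load. Otherwise, test 2 wt% Tween 20 against the same requirement, enlarge the volume if necessary, and measure release in that, with water in parallel.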